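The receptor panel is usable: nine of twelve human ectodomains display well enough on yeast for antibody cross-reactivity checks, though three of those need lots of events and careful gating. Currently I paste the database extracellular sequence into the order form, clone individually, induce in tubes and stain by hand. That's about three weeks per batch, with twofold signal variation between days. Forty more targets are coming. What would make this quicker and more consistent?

I'd move everything into 96-well plates with yeast gap repair cloning, and review construct boundaries before ordering. Plates save the time, while better designs are your best chance of fewer marginal targets.

1. Design each insert using the annotation and a predicted structure. The database extracellular region can run past the fold into a short hydrophobic stretch near the membrane, which can sharply lower display and conformational binding, probably through aggregation and retention inside the cell. Remove signal peptides, propeptides and transmembrane or GPI signal residues, keep domains and disulfide pairs whole, and check for free cysteines and exposed dibasic Kex2 sites. For large or awkward targets, or those with a hydrophobic tail, order a second version with different boundaries. Otherwise keep the full ectodomain, since a fragment only reports on the part it contains.
2. Order yeast-optimized fragments with common 40 bp vector overlaps. Cotransform about 50 to 100 ng of cut vector with a three- to fivefold molar excess of insert using lithium acetate. Sequence colony PCR products from two clones each and freeze a master plate with several single-use copies. If you want plasmids in hand, buying cloned, verified constructs is easier.
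3. Standardize induction, a likely source of your daily variation. Grow 1 mL cultures in deep-well blocks with breathable seals and fast shaking, dilute back into log phase, and remove the glucose medium. Induce at an OD600 of 0.5 for a fixed 24 hours or so at 20°C, using one medium batch.
4. Stain about 200,000 cells per well in V-bottom plates, using a multichannel pipette, master mixes and fixed times. Keep washes cold and use a plate sampler if available.
5. Costain for the C-terminal tag and report background-subtracted binding relative to display within tag-positive cells. Put a reference clone and an irrelevant displayer on every plate, and track the cytometer with beads.

Pilot this on your existing twelve, including redesigns of the three weak and three failed targets. Trimming won't help every receptor, so run those beside the originals before ordering the forty. Expect roughly ten days from DNA to data, and three or four days for repeats.

Validate each target with a known conformational antibody or ligand, because tag signal alone doesn't make a negative trustworthy. After one failed redesign, move that target to transient HEK293 expression.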